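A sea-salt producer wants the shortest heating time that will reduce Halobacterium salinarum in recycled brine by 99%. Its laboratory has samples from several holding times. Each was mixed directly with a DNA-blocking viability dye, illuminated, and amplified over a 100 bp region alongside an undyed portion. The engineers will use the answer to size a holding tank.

**Can these readings size the tank?**

No. Salt, the short target and apparently the S-layer leave dead cells amplifiable, so adequate heating looks inadequate.

**How should fresh samples be prepared?**

Transfer cells into 2 M NaCl, 25 mM KCl and 15% sucrose. Before adding propidium monoazide, make spheroplasts with 5 mM EDTA for 10 minutes. Sucrose-supported live cells should retain their signal, which unheated controls verify. Amplify roughly 580 bp.

**Would one change suffice?**

No. Demonstrating 99% loss requires nearly seven cycles of suppression. Spheroplasting alone allows about three, longer targets alone six, and both over ten.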